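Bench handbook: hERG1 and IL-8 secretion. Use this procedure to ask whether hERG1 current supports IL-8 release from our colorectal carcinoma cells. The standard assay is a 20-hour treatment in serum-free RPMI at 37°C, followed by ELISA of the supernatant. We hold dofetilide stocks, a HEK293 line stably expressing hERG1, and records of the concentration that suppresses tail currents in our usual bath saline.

Select the assay dose from block measured in incubated RPMI. Copying the saline concentration risks a false negative, because fresh drug can lose much of its activity within minutes even in low-protein medium.

1. Set up a dofetilide series extending from the saline dose to several tens of times above it. A range is necessary because evidence across drugs and media is sparse, and no standard multiplier exists.
2. Make three versions of every dose: one in fresh saline, one in RPMI incubated for 15 minutes at 37°C, and one in RPMI incubated with carcinoma cells for 20 hours. Early weakening points to a rapid medium effect, while additional weakening suggests breakdown or depletion.
3. Perfuse each onto voltage-clamped hERG1 cells. Hold at 0 mV for 10 seconds, then measure the tail at −120 mV. Confirm that conditioning at −70 mV largely removes the tail, which helps identify the current.
4. Express block as 100 × (1 − tail with dofetilide / tail without dofetilide). Run drug-free RPMI too, so that effects of the medium are not credited to the drug.
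5. Measure IL-8 over doses that include one still blocking strongly after 20 hours. This choice matters most, since it determines whether the current is tested at all. Look for secretion to follow block in RPMI, and keep the usual dose as your highest if it remains effective.
6. Treat a hERG1-negative line expressing related EAG channels, including at the highest dose. Its secretion should stay unchanged, and a fall would suggest action on other targets.
7. Repeat with a second blocker, normalize IL-8 to cell number, and assay another secreted product. These checks expose drug-specific effects, cell loss and general suppression.
8. Report the measured block beside any negative ELISA result. Without verified strong block under assay conditions, the result is inconclusive however small the error bars.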